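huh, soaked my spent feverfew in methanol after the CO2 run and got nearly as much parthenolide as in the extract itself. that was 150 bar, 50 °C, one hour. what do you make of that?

Your run probably recovered only about half the parthenolide. CO2 at 150 bar and 50 °C is a modest solvent, and an hour may be short. I'd try these in order:

1. Use 250 to 300 bar and 40 °C, if your rig allows, for denser CO2.
2. Run two hours, collecting every 30 minutes to check whether time helps, since a weak fluid sometimes plateaus at a low yield and sometimes keeps extracting. Steady fractions call for more CO2, while early tailing with a rich residue suggests strengthening the fluid, or grinding to about 0.5 mm and repacking evenly.
3. Add 5% ethanol if recovery stalls, to release parthenolide held by the leaf.

Methanol also extracts compounds that can overlap parthenolide near 210 nm, so check peak purity if you used HPLC with UV. Extract some untreated feverfew too, to establish the true total.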